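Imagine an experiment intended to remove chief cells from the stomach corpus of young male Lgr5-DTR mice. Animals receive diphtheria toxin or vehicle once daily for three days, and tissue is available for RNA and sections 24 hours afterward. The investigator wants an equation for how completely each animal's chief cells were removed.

Most people would first try the treated-to-control Lgr5 ratio. Yet that ratio pools transcripts from every expressing cell, including remaining gland and isthmus cells, and can stay near one despite ablation.

Start from cells instead. If control glands average C chief cells and treated glands retain T, the fraction removed is (C − T) ÷ C. Obtain both numbers by blind counts of gastric intrinsic factor staining, confirmed with H&E. Laboratories disagree on whether Lgr5 follows this fraction, so compare them in at least three mice per group, and use the counted fraction as your answer.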